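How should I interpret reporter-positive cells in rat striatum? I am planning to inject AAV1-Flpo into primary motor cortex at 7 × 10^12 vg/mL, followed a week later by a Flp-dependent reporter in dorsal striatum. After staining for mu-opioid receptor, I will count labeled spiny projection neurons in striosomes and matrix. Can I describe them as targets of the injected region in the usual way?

Yes, you can. The direction of labeling becomes an issue when the counted neurons could send axons to the injection site, because AAV1 can travel retrogradely as well as forward across synapses.

The external globus pallidus is such a site. In male rats, injecting it at your titer labels striatal cells almost entirely in matrix, resembling pallidal boutons rather than the large return projection. Experience differs across labs, so people using that pathway should check against bouton and FluoroGold maps. Even then, their cells are only putative recipients, since selective retrograde uptake could look identical.

Your injection is in motor cortex, and spiny projection neurons do not project to cortex. They have no terminals there to take up virus, selectively or otherwise. You therefore have no need for a FluoroGold cohort to compare the two directions.

Keep your routine controls by verifying that the injection stays in cortex and that the reporter is silent without Flpo. Count equal areas of each compartment, and go ahead with the standard anterograde interpretation.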